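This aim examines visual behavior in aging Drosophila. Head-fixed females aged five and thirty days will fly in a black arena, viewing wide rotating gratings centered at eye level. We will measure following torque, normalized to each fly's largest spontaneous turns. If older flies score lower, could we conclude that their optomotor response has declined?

Most readers will wonder whether old flies simply produce less torque, which your normalization addresses. The design also samples vision at just one height on a fixed eye, and a poor position can sometimes masquerade as a poor ability. In heat conditioning on black, eye-level patterns can yield almost no memory, whereas patterns 10–20° higher work, for unknown reasons.

That problem concerns a learned preference, measured after punishment ends. Your flies will be reflexively following wide gratings, a response with no appreciable known dependence on elevation. Eye level is an ordinary, suitable place for this stimulus.

A reliably lower score would therefore support a weaker optomotor response in older flies under these conditions, though it wouldn't locate the change within the pathway. Keep the gratings where they are, rotate them in both directions, and compare the ages as proposed.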